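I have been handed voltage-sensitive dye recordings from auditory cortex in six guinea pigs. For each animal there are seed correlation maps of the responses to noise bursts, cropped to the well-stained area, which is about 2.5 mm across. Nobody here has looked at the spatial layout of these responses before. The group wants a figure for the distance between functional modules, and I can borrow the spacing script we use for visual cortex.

That script picks the best Morlet wavelength, and there is always a best one. If noise bursts drive the whole stained area together, cropping leaves a plateau whose edges could set the answer. Six similar crops would then agree nicely. So I need to know what each outline yields with nothing in it.

I will fill each animal's mask with one constant correlation and fit it with the same seeds, orientations and search range as the data. If the script subtracts the mean, I will use a smooth, nonperiodic decay with matched noise instead. Averaging local wavelengths gives one real and one blank value per animal. I will run a paired test and report both values, with a confidence interval for their difference.

I also want to see repeating patches, and a dip and rebound in correlation with distance under broad filtering. The group gets a spacing only if those appear and the data depart from the blanks. Otherwise I will write that spacing could not be established, since a widespread response might still hide modules.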